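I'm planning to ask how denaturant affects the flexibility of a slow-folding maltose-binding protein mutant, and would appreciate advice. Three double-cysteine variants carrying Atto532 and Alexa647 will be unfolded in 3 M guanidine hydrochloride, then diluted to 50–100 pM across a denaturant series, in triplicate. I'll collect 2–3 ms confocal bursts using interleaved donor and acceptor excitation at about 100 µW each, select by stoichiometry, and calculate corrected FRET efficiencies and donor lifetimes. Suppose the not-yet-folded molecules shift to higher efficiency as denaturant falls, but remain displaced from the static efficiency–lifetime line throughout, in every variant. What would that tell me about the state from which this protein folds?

The telling detail is the persistent displacement from the static line. A molecule holding one distance throughout a burst falls on that line. One that samples several distances shows a longer donor lifetime than its mean efficiency predicts, because the more extended conformations contribute most of the donor photons.

An acceptor that blinks or bleaches mid-burst can produce the same displacement, which deserves a thought at 100 µW. However, that is an ordinary power for diffusing-molecule measurements, and your interleaved excitation and stoichiometry selection remove most bursts with a substantially dark acceptor. Acceptor darkening also lowers apparent efficiency, so it would not readily explain the rise you describe. Molecules that have finished folding provide a built-in reference, since they carry the same dyes and should lie near the static line once linker motion is included. At 50–100 pM, aggregation is not a credible source of the higher efficiency either.

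I would therefore take the result at face value. As denaturant falls, the unfolded chain becomes more compact, yet its labelled segments keep exchanging between distances on a timescale slower than the nanosecond donor lifetime and faster than the 2–3 ms burst. Seeing this in all three variants argues that the flexibility is widespread. The protein folds from a collapsed but still dynamic ensemble of conformations, rather than waiting in a single rigid misfolded structure.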